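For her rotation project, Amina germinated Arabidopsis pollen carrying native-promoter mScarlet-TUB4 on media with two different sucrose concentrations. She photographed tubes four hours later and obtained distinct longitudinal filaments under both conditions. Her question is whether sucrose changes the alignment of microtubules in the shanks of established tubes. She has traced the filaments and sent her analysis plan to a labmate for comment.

The plan is sound. Had Amina needed to see arrays in grains, tubulin fusions would probably have given only diffuse light, calling for the MAP4 binding-domain reporter LAT52::mCherry-MBD at moderate expression. Her measurements concern established tubes alone, where N-terminally tagged TUB4 does label microtubules. She can keep her line, calculate an alignment score for each tube, and compare the media across independent germinations. Reports on pollen markers are not uniform between labs, so she should verify that her traces follow visible filaments in the raw images.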